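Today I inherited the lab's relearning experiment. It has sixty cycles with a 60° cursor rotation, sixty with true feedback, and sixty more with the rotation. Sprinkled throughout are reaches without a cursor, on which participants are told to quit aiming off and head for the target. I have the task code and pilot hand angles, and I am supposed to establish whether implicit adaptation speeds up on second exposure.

What else could enlarge those sprinkled reaches? Participants will recover their strategy almost immediately, so occasional failures to drop it would inflate early relearning most. I could mistake that for implicit savings.

I'll instead ask for intended aim on every trial and subtract it from hand angle, then check against a no-feedback aftereffect block ending each exposure.

If relearning comes out smaller, I still can't blame the first exposure, because true feedback during washout suppresses adaptation too. I need controls who get matched true-feedback practice before ever seeing the rotation.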